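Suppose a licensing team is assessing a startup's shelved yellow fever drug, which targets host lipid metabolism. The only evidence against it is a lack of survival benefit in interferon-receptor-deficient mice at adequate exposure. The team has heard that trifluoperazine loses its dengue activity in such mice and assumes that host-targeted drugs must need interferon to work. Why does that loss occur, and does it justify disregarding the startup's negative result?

Trifluoperazine inhibits dengue in wild-type C57BL/6 macrophages, but the same concentration does nothing in AG129 macrophages, and infected AG129 mice gain no survival benefit. The loss is firmer than its explanation. A requirement for interferon signaling is plausible, although the drug acts through endoplasmic reticulum stress in cell lines. The strains also differ in genetic background, which might account for the result instead. Whether a yellow fever drug follows this pattern has to be measured.

Commission a comparison of drug and vehicle in infected bone marrow-derived macrophages from the startup's strain and from wild-type mice. Verify cell viability and viral growth, then express viral RNA and infectious titer relative to each strain's own vehicle control. Any claim of interferon dependence additionally requires receptor blockade or background-matched knockouts.

If the deficient cells respond, the animal failure stands and should weigh against licensing. If only wild-type cells respond, efficacy remains open, and the mice may yet have given the right answer. In that event, defer the purchase and require testing in an interferon-competent system.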